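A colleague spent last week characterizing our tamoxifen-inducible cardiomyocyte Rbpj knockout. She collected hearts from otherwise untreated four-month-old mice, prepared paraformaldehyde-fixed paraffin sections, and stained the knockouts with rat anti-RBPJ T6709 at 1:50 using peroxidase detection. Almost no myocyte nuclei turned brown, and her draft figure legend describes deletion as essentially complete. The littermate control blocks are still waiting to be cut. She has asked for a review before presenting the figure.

Calling this complete deletion would credit Cre with a result that the antibody could produce by itself. In tissue, T6709 tracks Notch activation, and unstressed adult hearts are almost blank despite containing RBPJ. Her controls will probably look much the same. The deletion may be excellent, but these slides cannot establish that, and stronger detection should not be trusted to rescue them.

I recommend the following repeat, in which the first step matters most.

1. Replace the primary with a total-RBPJ antibody, such as rabbit monoclonal D10A4 from Cell Signaling.
2. Cut control and knockout blocks and process them together. Dewax, rehydrate and perform heat retrieval at pH 9.
3. Block in 5% BSA. Incubate overnight at 4°C with D10A4 at 1:300 and mouse anti-α-actinin. If she amplifies, she should titrate D10A4 toward 1:2,000. Rabbit anti-PCM1 shares its host and would need direct conjugation or validated sequential staining.
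4. Add fluorescent secondaries for an hour at room temperature, with wheat germ agglutinin and DAPI to distinguish myocyte nuclei from their neighbors. Pilot this detection first, since the supporting evidence is mostly chromogenic.
5. Look for distinct nuclear and faint cytoplasmic signal in controls, and for retained staining in knockout non-myocytes. Keep the condition that best separates myocyte nuclei of the two genotypes.
6. Count positive myocyte nuclei as a fraction of all myocyte nuclei. Report loss as 1 − (knockout fraction ÷ control fraction).

This account of T6709 is qualitative, its molecular basis is unsettled, and findings elsewhere are mixed. She can check it by running both clones on consecutive control sections, with an infarcted or pressure-overloaded heart as a positive control for T6709. If T6709 stains the injured tissue while only D10A4 stains the resting control, her original blank nuclei say nothing about deletion.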